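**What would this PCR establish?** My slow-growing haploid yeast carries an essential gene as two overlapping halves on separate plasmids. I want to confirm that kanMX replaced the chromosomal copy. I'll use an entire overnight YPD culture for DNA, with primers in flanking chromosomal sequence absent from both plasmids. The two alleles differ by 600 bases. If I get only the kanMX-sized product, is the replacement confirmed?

**Best answer**

Yes. You are growing impaired cells freely, which rewards any that undo the impairment. Something similar makes large yeast colonies poor picks after editing with a repeated-promoter plasmid, since they have probably recombined away the burdensome editor. In strains like yours, full-length protein can come back overnight, probably by recombination between the plasmids, so cultures for functional work need both markers selected throughout.

That misleads only when the measurement depends on the gene staying split. Your primers read the chromosome. A cell with a rebuilt plasmid gene has the same chromosomal replacement as its neighbours, and would give the same band even if it took over the tube.

Go ahead in YPD, extract the DNA, and run the PCR beside the usual wild-type and no-template controls.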